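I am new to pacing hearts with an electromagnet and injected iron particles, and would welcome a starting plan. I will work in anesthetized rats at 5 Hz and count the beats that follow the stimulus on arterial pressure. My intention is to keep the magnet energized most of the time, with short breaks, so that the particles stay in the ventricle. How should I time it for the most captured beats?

Your breaks should take up most of the cycle. After collecting the particles, apply 40 ms square pulses separated by 160 ms with no field. Reversing those times, or holding a quarter of the current between pulses, nearly eliminates capture even though enough particles stay.

To test another timing, run it first and switch to these pulses without reinjecting. Only improved capture is decisive, because fading works against whatever runs second. Start with the long breaks, let some particles wash away, and plan on about 4–20 seconds of pacing.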